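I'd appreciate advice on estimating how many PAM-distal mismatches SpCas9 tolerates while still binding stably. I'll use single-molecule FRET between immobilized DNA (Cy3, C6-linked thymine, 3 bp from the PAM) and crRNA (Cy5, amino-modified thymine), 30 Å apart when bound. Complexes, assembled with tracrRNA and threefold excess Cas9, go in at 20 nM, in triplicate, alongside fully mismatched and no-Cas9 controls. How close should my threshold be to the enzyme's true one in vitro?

Cas9 recognizes the PAM, pairs the adjacent seed and extends the RNA–DNA hybrid toward the distal end. The binding threshold is reached when the remaining hybrid becomes too short to hold the complex. A dye pair near the PAM suits this measurement, because 30 Å is well inside the roughly 55–60 Å Förster radius, and the signal should stay high whether or not the distal end pairs.

The first concern is that the dyes might obstruct Cas9, making labelled molecules appear less tolerant. The negative controls would not reveal this. However, shifting the threshold by several positions would require a penalty comparable to several base pairs of R-loop formation, as might follow from disrupting a PAM or seed contact. Cy3 sits outside the PAM on a flexible six-carbon linker, and amino-modified thymines carry their dyes away from the pairing face. The dyes are also too far apart to stack readily. A small perturbation is much likelier than a large one, and comparing cleavage of a matched target using labelled and unlabelled components would confirm this simply.

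Photobleaching could also be mistaken for dissociation. It will limit the longest measurable dwell times, but would move the threshold only if the dyes lasted about as briefly as the transient binding events. Stability falls steeply as mismatches approach the seed, and dyes under ordinary oxygen-scavenged imaging last long enough to separate the two behaviours.

The measured threshold should therefore lie close to the unlabelled enzyme's, within roughly one or two mismatches, provided the series is spaced that finely. It applies to this guide, buffer, temperature and definition of stable binding at 20 nM. Cleavage requires more distal pairing and will tolerate fewer mismatches.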